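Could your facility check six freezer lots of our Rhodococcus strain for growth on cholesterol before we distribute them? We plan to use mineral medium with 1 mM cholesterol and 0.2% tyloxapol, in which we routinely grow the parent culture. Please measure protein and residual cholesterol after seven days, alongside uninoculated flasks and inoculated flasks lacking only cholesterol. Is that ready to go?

Growth on the surfactant itself would be the usual concern, but your cholesterol-free flasks account for it.

I also paused over judging every sample by one protocol, which misleads when the samples have different requirements. In gait analysis, for instance, a single fitting window distorts comparisons between signals that level off at different times. Steroid screens can give false negatives because different strain–steroid pairs need different carriers, so for an unfamiliar pair we try none, methyl-β-cyclodextrin and tyloxapol.

Your lots, though, are all one strain on one steroid, in a recipe that already supports it reproducibly. One working delivery condition is enough, and a lot that fails there isn't behaving like its parent. We'll use tyloxapol alone, as requested, and pass the lots that show net growth with cholesterol removal.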